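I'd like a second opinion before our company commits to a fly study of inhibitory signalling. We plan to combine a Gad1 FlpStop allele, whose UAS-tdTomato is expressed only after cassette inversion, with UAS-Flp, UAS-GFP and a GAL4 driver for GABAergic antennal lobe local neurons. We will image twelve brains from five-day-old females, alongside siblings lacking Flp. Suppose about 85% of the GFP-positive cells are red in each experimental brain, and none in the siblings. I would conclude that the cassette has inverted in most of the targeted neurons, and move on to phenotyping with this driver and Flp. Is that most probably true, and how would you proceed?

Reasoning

I start with what could make a cell red. The tdTomato needs both GAL4 and an inverted cassette, so leak from the uninverted cassette is the obvious alternative. The siblings carry the driver and cassette without Flp and show no red cells, which largely excludes leak, as well as GFP bleeding into the red channel under matched imaging.

Could the cassette flip back, leaving red protein behind? FlpStop uses two incompatible pairs of recombination sites, so inversion followed by excision locks it in place. With sustained Flp expression, I expect few cells to remain in a reversible intermediate by day five.

Next I wonder about the denominator. GFP and tdTomato depend on the same driver, so I am scoring inversion among the neurons currently targeted, which is exactly the claim. Competition among several UAS constructs or slow fluorophore accumulation would tend to hide inverted cells, making 85% an underestimate. Cells that expressed the driver only during development could be inverted yet dark, but that does not alter this fraction. Consistency across twelve brains also makes a sampling accident unlikely.

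The remaining distinction is between inversion and loss of GABA. A red cell needs only one inverted copy, so an intact homologue could still supply Gad1, and enzyme made before inversion could persist. Those points govern how I would interpret a phenotype, especially an absent one, without undermining the reporter.

I think it is very probably true that the cassette has inverted in most targeted neurons, and I would move on to phenotyping with this driver and Flp. I would place the conditional allele over a Gad1 null, with matched controls lacking Flp, and confirm reduced Gad1 or GABA staining in red cells at the age used for the experiments.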